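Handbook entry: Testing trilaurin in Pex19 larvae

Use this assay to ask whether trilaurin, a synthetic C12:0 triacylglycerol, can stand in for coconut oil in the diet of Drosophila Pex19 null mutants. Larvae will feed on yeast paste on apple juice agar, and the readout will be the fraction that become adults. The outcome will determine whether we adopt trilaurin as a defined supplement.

1. Pour fresh plates of 2% agar, 2.5% sucrose and 25% apple juice, and **add no nipagin** (also labelled methylparaben or Tegosept). This step matters most. Trilaurin rescues these mutants when the antifungal is absent but fails when it is in the agar, so plates from the common stock give a misleading negative.

2. Make fresh paste from 42 g of yeast and 10 ml of tap water. Divide it into three portions so that all diets share one base.

3. Mix trilaurin into the first portion at 5%. This starting dose is borrowed from coconut oil.

4. Add 5% coconut oil to the second portion to confirm that the mutants can be rescued. Expect survival to rise from roughly a fifth to roughly half. The oil also works with nipagin present, so its success cannot tell you that you used the right plates.

5. Leave the third portion plain and serve it on the same agar. Removing nipagin does not itself help the mutants, and this matched baseline lets you credit any gain to the fat.

6. Assign both mutants and healthy flies to all three diets. The healthy flies reveal harm from the preparation, which on standard plates lowers their survival slightly.

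7. Set up five plates of 25 first-instar larvae for each combination of genotype and diet, giving every condition independent replicates.

8. Record microbial growth at each inspection, because the agar has no antifungal protection.

9. Count adults and calculate survival for each plate. Treat the plate as the replicate, since its larvae share food and conditions.

10. Compare trilaurin with plain paste, and state the medium in your report so that others can interpret the result. Adopt, reformulate or reject trilaurin only after this nipagin-free comparison.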